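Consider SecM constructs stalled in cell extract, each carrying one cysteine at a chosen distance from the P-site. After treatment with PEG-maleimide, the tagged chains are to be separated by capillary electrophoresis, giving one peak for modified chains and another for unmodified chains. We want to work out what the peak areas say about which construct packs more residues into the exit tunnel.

At distance d, write the modified share of peak area as F(d) = P × A(d), where A is relative exposure and P is that construct's plateau. Outside the tunnel A = 1, so comparing F compares only P. An extended chain's P can be about half a compact chain's, making it seem more buried.

Dividing gives A(d) = F(d)/P. This motivates a scan, as yet unbenchmarked against single sites: measure every five residues from 45 to 20, taking P from the flat outer region. Call the construct whose A drops, and stays low, furthest from the P-site the most compact.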